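Probably fewer than one in a hundred TSC protein complexes are bound to the kinase Akt. Even if half of those shed a subunit, a blot of the whole population looks unchanged. Biochemists therefore capture Akt and examine what comes with it. A local change is best measured without the unaffected bulk.

**Worked case.**

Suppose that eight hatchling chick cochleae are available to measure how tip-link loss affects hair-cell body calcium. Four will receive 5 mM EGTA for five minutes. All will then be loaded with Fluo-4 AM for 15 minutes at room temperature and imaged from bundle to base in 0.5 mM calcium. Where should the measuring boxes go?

Any box adds up everything inside it, and signal that ignores the treatment pulls the ratio toward one. The bright apex is inviting, being nearest the channels, but its speckled fluorescence survives tip-link loss. That dye is probably lodged in mitochondria and vesicles, which brief loading does not wholly prevent. Like the complexes without Akt, it could make a large response look absent.

Here the responsive pool is isolated by location. Reslice the stacks along each cell's axis and note how far the speckles descend. Set the top of the box halfway down the soma, or lower in both groups if necessary, and the bottom just inside the basal pole. Omit extruding cells and those with splayed bundles. Divide mean intensity by the control mean, expecting treated cells to retain roughly half.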